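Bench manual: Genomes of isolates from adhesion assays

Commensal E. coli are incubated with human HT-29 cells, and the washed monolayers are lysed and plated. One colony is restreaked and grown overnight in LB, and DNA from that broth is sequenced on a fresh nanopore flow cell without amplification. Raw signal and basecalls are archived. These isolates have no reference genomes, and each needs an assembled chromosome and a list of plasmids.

When mammalian DNA dominates a sample, host repeats survive alignment filtering and can assemble as false plasmids, so reads need selecting by Dam methylation. This DNA comes from a colony-purified broth culture with no human cells, so assemble normally.

1. Filter lightly on quality, sparing short reads because they may represent small plasmids.
2. Estimate depth as retained bases divided by expected genome size, since the reads are bacterial.
3. Assemble and polish without methylation selection, which would only discard useful data.
4. Inspect circularity and coverage to confirm the chromosome and each plasmid.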